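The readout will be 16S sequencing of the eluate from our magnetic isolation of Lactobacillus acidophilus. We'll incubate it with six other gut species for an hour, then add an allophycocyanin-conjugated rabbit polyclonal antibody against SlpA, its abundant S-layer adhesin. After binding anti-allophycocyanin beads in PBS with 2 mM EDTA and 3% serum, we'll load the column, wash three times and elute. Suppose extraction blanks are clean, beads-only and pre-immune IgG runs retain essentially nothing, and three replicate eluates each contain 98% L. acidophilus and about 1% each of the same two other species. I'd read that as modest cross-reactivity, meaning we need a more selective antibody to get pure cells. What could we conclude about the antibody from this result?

Clean extraction blanks argue against reagent contamination, and the empty beads-only and pre-immune runs argue against cells sticking to the column, beads or rabbit IgG in general. Getting the same two species three times also makes random carryover unlikely. Their recovery seems to depend on the anti-SlpA antibody.

But does that mean the antibody binds them? In both control runs, L. acidophilus wasn't retained either, so anything attached to it would have washed through too. Those controls can't separate binding to the antibody from binding to the target cell.

Is attachment plausible here? The species spend an hour together before labelling, and L. acidophilus is coated in an adhesin, so I have good reason to consider coaggregation. One labelled cell could carry an unlabelled partner onto the column. EDTA may disrupt contacts that need divalent cations, but it need not break hydrophobic or other protein-mediated adhesion, and washing removes free cells more readily than attached ones. Selective adhesion would give the same two partners each time, just as cross-reactivity would.

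Can the 1% values decide it? Weak cross-reactivity and occasional attachment could both produce them, and 16S sequencing loses all information about which cells were touching. The distinction matters because a more selective antibody would still pull down attached partners.

What separates the explanations is removing the target. Direct cross-reactivity should still recover the two species, whereas capture that depends on L. acidophilus should fall to background. I'd need absolute recovery, since percentages from a nearly empty eluate would mislead.

I conclude that the antibody captures L. acidophilus to 98% of reads, but cross-reactivity has not been shown. I'd keep it for now and run the same isolation on the six other species without L. acidophilus, comparing recovery of those two by qPCR against the complete mixture.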